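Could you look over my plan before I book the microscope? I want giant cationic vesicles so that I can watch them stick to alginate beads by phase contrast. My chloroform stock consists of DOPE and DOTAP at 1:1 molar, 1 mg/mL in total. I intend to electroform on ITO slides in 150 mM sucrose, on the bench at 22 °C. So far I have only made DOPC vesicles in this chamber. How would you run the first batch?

Run it on the bench as you planned. This lipid pair becomes troublesome when it also carries about 5 mol% of an aromatic dye. The dye promotes connections between bilayers from around room temperature upward, which probably explains why those films need swelling near 3 °C. Your stock contains only the two lipids, and equimolar DOPE/DOTAP stays lamellar from 4 to 60 °C, so that reason for cooling is absent.

1. Spread about 15 µL of stock on plasma-cleaned ITO and dry it under vacuum for 15 minutes.
2. Close the chamber with a 1 mm spacer and add your sucrose.
3. Swell at 22 °C, starting with your DOPC program. Charged films can need a stronger field, so raise the amplitude in later runs if the yield is low.
4. Transfer into glucose of matching osmolarity and allow 30 minutes for settling.
5. Inspect the settled vesicles before adding beads.

Cationic membranes cling to bare glass, so coat the coverslip beforehand with 1 mg/mL avidin for 10 minutes and rinse it.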